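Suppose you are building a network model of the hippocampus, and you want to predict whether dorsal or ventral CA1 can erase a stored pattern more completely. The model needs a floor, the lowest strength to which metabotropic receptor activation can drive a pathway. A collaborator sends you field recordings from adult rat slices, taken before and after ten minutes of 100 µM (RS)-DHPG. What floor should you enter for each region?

A slice physiologist would stop at "100 µM". Half-maximal depression takes roughly 120 µM dorsally and 70 µM ventrally, so your model would allow only about half the available weakening, with unequal errors between regions. Ask for separate slices spanning vehicle and 10 µM to 1 mM, plus 3 mM dorsally. Fit Hill curves, then set each floor to one minus the maximal fractional depression. Expect the dorsal curve to flatten around 1 mM, but the evidence is limited, so make sure your two highest concentrations agree.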